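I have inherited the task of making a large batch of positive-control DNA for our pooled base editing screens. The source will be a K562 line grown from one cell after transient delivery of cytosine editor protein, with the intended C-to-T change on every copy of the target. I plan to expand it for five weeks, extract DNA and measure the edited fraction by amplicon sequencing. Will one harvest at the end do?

Five weeks would bother me in a pooled leukemia culture constitutively expressing the editor, where average editing and replicate agreement fall from about three weeks after infection. But a fall in the edited fraction needs less-edited cells that can take over, whatever gives them their advantage. My line is a clone with every target copy already changed. Whichever descendants grow fastest, they all inherit the edit, so the fraction stays put. I will expand for the full five weeks, harvest once and prepare the whole batch from that pellet.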